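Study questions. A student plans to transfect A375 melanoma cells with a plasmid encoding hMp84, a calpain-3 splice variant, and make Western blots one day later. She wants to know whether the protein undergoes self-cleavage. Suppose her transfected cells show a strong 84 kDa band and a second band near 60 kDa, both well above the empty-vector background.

1. Most people would first call the smaller band autolysis. Why does that fail?

In these cells, catalytically inactive hMp84 gives much the same fragments as wild type.

2. What should she run?

She should transfect sequence-verified hMp84 C42S, wild type and empty vector in parallel, keep both attached and floating cells at 24 hours, and compare them on one gel with loading checked.

3. What should she expect and conclude?

She should expect the 60 kDa band with both constructs and exclude it as evidence of self-cleavage or activation, since it forms without hMp84's own active site.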